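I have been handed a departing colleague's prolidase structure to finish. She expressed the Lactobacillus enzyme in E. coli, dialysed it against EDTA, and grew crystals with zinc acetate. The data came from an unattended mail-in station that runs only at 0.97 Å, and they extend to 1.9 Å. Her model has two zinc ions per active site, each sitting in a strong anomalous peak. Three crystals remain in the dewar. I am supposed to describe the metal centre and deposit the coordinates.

What actually tells me these are zinc? This enzyme accepts several divalent ions, and manganese from E. coli can survive both EDTA and added zinc. That seems possible in M17 aminopeptidases, though I don't know how common it is. At this station's wavelength, either element gives a peak. Refinement won't warn me either, since zinc at 0.8 occupancy imitates manganese.

So I need a tunable beamline before I finish anything. I'll back-soak a spare crystal in metal-free solution and look for fluorescence at 5.90 keV (Mn) and 8.64 keV (Zn). Above all, I'll collect from that one crystal at 0.98 and 1.305 Å, straddling the zinc edge, with Friedel mates unmerged. Both anomalous difference maps get model phases and one resolution limit.

Then I'll divide each site's long-wavelength peak by its short-wavelength peak, calibrating against any visible sulfurs. Zinc predicts about 0.2 and manganese about 1.6, while something between could be a mixture. Iron, cobalt, nickel and copper also rise, so the spectrum has to supply the name. Until then, her zincs are provisional.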